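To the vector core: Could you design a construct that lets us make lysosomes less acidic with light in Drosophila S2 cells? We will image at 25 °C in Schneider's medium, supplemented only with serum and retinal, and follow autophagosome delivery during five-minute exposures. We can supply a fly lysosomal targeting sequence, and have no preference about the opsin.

Reply: You will be perturbing a store that is continuously replenished. In such systems, an added channel may lower the electrical barrier to refilling so much that the store grows.

Your medium leaves V-ATPase working, so the obvious proton channel, ChR2, might acidify the lumen, and any delivery defect would be blamed on the wrong change. It does acidify HEK293T lysosomes, probably for this reason, although we cannot assume that fly cells match.

We therefore won't select by proton permeability. In the human line, ChR2 alkalinises only when V-ATPase is blocked, while the chloride pump NpHR3.0 does it unaided. We propose mCherry-tagged NpHR3.0 with your targeting sequence, a lysosomal pHluorin reporter, and a tag-only control. Confirm localisation, stimulate at 594 nm, and image dimly at 488 nm. Begin the delivery experiments only if pHluorin brightens with the opsin and stays level in the control.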